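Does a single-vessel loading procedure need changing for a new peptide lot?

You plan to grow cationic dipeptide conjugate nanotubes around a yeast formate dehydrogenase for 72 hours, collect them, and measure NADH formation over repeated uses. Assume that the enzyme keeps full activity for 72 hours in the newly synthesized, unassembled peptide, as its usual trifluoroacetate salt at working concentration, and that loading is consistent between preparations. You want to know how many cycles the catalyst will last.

No change is needed. The procedure becomes a problem when the starting solution inhibits the enzyme. Bacterial RubisCO suffers this with fresh, unassembled preparations of certain cationic dipeptide conjugates, and co-assembly then yields poor, irregular activity. In that situation, the tubes are grown separately, pelleted, and resuspended before enzyme is introduced. The probable inhibitor there is free monomer, with residual trifluoroacetic acid still a candidate.

Your dehydrogenase stays fully active in new, unassembled peptide, counterion included, at the concentration and for the time you will use. That covers both candidates. Tolerance of an aged powder would have been weaker assurance, since it may already contain tubes. As your loading is also reproducible, separate assembly would only add an ultracentrifuge run and an overnight incubation.

Dissolve the peptide with the enzyme, allow the planned 72 hours, and collect and resuspend the loaded tubes. Measure the initial NADH formation rate, then express the rate in each later cycle as a fraction of it, using replicate preparations. Go ahead with co-assembly as planned.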